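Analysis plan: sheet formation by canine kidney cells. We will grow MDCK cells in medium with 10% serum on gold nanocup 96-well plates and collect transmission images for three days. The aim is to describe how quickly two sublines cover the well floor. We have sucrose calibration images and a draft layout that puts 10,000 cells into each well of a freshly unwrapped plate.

A hasty analysis would call faint wells slow growing, although the cells might just be scarce or loosely attached. The sensor detects only material close to the gold. For Caco-2, polyethyleneimine (PEI) tends to give better attachment and signal than bare gold with serum, poly-L-lysine or collagen IV, and 20,000 cells give a stable signal where 10,000 give a sparse one.

Results elsewhere are mixed, so we will first compare coatings against bare gold and titrate PEI and cell number for MDCK. We will adopt the lowest concentration giving saturated, consistent signals with healthy cells.

Provisionally, all wells, including blanks, will receive 50 µL of sterile 100 µg/mL PEI for two hours at 37°C. Two sterile water washes will remove toxic free polymer. After recording a baseline in warm medium, we will seed 20,000 cells in 100 µL and image every 15 minutes for 72 hours.

Covered area and amplitude will come from the most sucrose-responsive channel, after subtracting mean cell-free background. Blanks must stay flat, and crystal violet must confirm full coverage.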